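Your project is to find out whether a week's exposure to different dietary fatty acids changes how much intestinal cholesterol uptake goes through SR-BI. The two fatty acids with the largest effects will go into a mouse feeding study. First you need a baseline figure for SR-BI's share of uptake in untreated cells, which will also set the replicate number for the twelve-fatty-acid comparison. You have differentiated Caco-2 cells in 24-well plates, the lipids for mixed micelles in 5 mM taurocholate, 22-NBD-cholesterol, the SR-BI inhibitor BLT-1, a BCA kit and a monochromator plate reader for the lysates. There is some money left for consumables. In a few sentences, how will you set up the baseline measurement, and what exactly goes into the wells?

The plate reader will report NBD fluorescence in the lysate, however the probe got there. To call the BLT-1-sensitive part SR-BI's share of cholesterol uptake, the probe has to enter by the same routes as cholesterol, in similar proportions.

Cell autofluorescence is easily subtracted, BCA handles differences in cell mass, and a common lysis buffer evens out NBD's sensitivity to its surroundings. Differentiated monolayers should tolerate a short exposure to 5 mM taurocholate in mixed micelles, and cold bile salt washes should remove most adhering probe.

The probe itself worries me more. In 22-NBD-cholesterol, a bulky polar group replaces much of the side chain, so it should move through water and into membranes more readily than cholesterol. That passive entry could swamp the receptor's contribution, although results with this probe are mixed across labs. Worse, a week of fatty acids may change membrane composition and hence passive entry, so you could choose the wrong two for the mice. More replicates would not fix that.

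I would therefore spend the remaining money on tritiated cholesterol, assuming you can use a licensed bench and a shared scintillation counter. Each well gets 0.5 mL of serum-free medium containing 5 mM taurocholate, 0.5 mM oleic acid, 0.3 mM monoolein, 0.1 mM phosphatidylcholine and 0.05 mM cholesterol carrying 0.5 microcuries of tracer. Pretreat for an hour with 10 micromolar BLT-1 or matched 0.1% DMSO, and keep these present during one hour of uptake at 37 degrees. Wash three times with cold taurocholate buffer, lyse, count and normalise to protein.

Run that with four wells per condition on three independent platings, taking the fractional drop with BLT-1 as your baseline and its variation between platings to set replication. As one check, include wells at 1 micromolar BLT-1, since similar inhibition would argue against off-target effects at the higher dose. I am fairly confident this is the sounder measurement, though I can't predict how large the share will be.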